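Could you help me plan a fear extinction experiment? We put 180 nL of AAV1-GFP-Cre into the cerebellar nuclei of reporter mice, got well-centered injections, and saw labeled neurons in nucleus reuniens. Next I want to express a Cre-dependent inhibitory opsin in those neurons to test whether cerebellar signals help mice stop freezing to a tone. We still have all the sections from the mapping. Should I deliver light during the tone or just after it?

First establish whose targets you would be silencing. Even with a contained spot, virus can infect parabrachial neurons, probably along the superior cerebellar peduncle, and they project to reuniens. Image GFP throughout the ipsilateral parabrachial nucleus, the injection core, and ventrolateral thalamus at identical settings. Core-like parabrachial brightness suggests direct infection, whereas thalamus-like dimness suggests transsynaptic transfer. Exclude substantially infected mice. This check is rough and rests on limited evidence, so also trace retrogradely from reuniens before choosing light timing. Otherwise, you could credit the cerebellum with a parabrachial effect on extinction.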